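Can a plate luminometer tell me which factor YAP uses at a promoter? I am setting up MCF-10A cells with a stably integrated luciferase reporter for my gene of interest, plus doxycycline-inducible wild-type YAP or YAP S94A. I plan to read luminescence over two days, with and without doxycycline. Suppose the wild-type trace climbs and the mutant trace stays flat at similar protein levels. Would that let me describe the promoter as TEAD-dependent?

Most people would first check that S94A enters the nucleus and no longer turns on TEAD targets, and then say yes. Those checks leave its other interactions untested, and S94A also associates less with serum response factor (SRF). Your flat trace would show only that the mutated region is needed.

In MCF-10A cells, overexpressed YAP induces IL6 and mammospheres while S94A induces neither. Yet when YAP is wild-type and TEAD is depleted, both increase, even as canonical TEAD targets fall. Reading light from a reporter does nothing to make the mutant more specific, so set up the plate as follows.

1. Introduce control shRNA, or shRNA targeting TEAD1, TEAD3 and TEAD4 together, into the wild-type YAP reporter line.

2. Run each population with and without doxycycline, giving four conditions.

3. Collect RNA from parallel induced wells and confirm that knockdown lowers CYR61 and ANKRD1.

4. Compare the two uninduced traces. Depletion also reduces whatever TEAD does without YAP, so your baseline may move.

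5. Compare each induced trace with the uninduced trace carrying the same shRNA, and ask whether YAP still raises the signal when TEAD is depleted.

You may wonder why the mutant fails at IL6 when TEAD knockdown does not stop the response. The likely reason is lost recruitment by SRF, since depleting SRF reduces both YAP-induced IL6 and YAP occupancy at that promoter. It remains possible that YAP acts through the TEAD left after knockdown. Your decision does not depend on settling this, because under either explanation the mutant alone cannot identify the partner.

If knockdown removes the induction, you have support for calling the reporter response TEAD-dependent. If the trace still climbs, write only that the response needs the region of YAP altered in S94A.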